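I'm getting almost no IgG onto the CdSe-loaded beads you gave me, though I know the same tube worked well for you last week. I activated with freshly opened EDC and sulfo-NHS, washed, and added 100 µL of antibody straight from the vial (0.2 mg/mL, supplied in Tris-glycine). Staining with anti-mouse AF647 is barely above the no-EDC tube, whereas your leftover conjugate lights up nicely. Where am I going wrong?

The Tris-glycine is almost certainly the problem. Both components carry primary amines and vastly outnumber the antibody, so they quench the activated beads before the IgG can react. My conjugate staining well shows that your detection is fine.

1. Exchange the antibody into PBS or 50 mM MES at pH 6 before activating anything. Two passes through spin desalting columns will do, or four or five rounds in a 30 or 50 kDa centrifugal filter, which also concentrates it.
2. Check recovery by A280, where 0.2 mg/mL reads about 0.28 at a 1 cm path. Start with 50 to 100 µg if you can, because small amounts are easily lost.
3. Activate a fresh bead aliquot as before, wash quickly, and immediately add about 20 µg of exchanged antibody. Mix for two hours at room temperature in the dark.
4. Only then quench with Tris or glycine, and wash into PBS with 0.1% BSA and 0.02% Tween 20.
5. Repeat the stain alongside the no-EDC tube and my conjugate.

Check the datasheet for BSA or gelatin as well, since these compete and survive buffer exchange. If either is present, purify on protein G and desalt, or buy a carrier-free version. Should the signal stay low, couple a clean mouse IgG in parallel to separate an antibody problem from an activation problem.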